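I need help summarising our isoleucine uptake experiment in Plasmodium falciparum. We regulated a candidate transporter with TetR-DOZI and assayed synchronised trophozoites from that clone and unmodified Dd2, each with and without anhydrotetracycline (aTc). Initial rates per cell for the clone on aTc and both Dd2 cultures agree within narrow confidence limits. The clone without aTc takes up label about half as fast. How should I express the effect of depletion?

Use the ordinary within-clone comparison. It misleads when an engineered line already transports poorly on aTc, because the defect shared by its two arms cancels. Your clone on aTc matches its parent in absolute uptake, so it is a sound reference, and the Dd2 cultures show no effect of aTc itself.

Divide the clone's −aTc rate by its +aTc rate for each biological replicate, and report the geometric mean with a confidence interval. Show the Dd2 rates alongside. You can say that depletion reduces isoleucine uptake to about half of normal.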